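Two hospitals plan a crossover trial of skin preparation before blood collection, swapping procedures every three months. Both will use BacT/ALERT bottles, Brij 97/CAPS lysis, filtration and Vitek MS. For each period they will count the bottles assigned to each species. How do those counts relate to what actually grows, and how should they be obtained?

Skin organisms include *Cutibacterium acnes*, which this preparation misses. Each direct count equals the bottles containing a species multiplied by its identification rate. That rate is high for most species, near zero for *C. acnes*, and reduced for *Neisseria meningitidis* in seeded bottles. Crossing over cannot restore missing counts, but colony identification can.

Results differ between labs, so each hospital should compare both routes for these species in seeded bottles containing blood. Subculture all positive broth untreated, including anaerobically, handling suspected meningococci in a biosafety cabinet. Count direct identifications plus blanks resolved from colonies.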